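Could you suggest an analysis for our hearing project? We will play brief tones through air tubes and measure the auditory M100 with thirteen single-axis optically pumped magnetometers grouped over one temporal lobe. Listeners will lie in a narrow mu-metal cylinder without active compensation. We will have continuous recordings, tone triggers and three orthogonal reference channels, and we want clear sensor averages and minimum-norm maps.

I would test first-order homogeneous field correction, which removes the part of each sample that resembles a uniform field. It takes brain signal along with interference, so peak height cannot tell you whether it helps. For the median nerve N20m on equipment like yours, it cuts sensor amplitude by about half while generally improving sensor and source signal-to-noise ratio (SNR). That gain isn't established for auditory responses, so let your recordings decide.

1. Remove mains frequencies, band-pass for the M100, discard bad channels and regress out the references.
2. Create corrected and uncorrected branches before epoching. Give them the same channels, trials and inverse method.
3. Using windows suited to the M100, compute SNR as |peak mean − baseline mean| / baseline standard deviation.
4. Record each listener's best sensor SNR and best source-region SNR in both branches, with their locations.

Retain the correction if SNR generally improves and, across listeners, is greatest near auditory cortex, even if the M100 shrinks. Present both branches if the outcome is mixed. Otherwise, use the uncorrected data.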